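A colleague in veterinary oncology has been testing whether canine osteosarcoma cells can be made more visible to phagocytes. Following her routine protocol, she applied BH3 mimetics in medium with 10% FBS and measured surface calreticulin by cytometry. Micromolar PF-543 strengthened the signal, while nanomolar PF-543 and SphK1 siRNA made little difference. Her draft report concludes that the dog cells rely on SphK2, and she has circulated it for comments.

The conclusion is premature, because both negative results share a weakness. The siRNA and the low inhibitor dose reduce the cells' own production of sphingosine-1-phosphate (S1P), yet neither removes the S1P arriving in serum. Both could appear inactive even if SphK1 matters. The high dose is nonselective and cannot settle the question.

She should move the isoform test into 5% delipidated FBS. After a day in complete medium, the cells should be rinsed and given a PF-543 series, with and without mimetics, beside an identical series in 5% ordinary FBS. She will need to find a submaximal mimetic dose for each, as lipid-depleted cells may be more sensitive. The value to report is the signal from mimetics plus inhibitor divided by that from mimetics alone in the corresponding medium.

If 100 nM now enhances calreticulin, the draft should say that SphK1 inhibition appears sufficient in delipidated serum, and she should repeat the siRNA there. SphK2 or another target gains support if the micromolar requirement survives lipid removal with canine SphK1 confirmed to be inhibited.

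Experience with this approach is limited to a single human line, and stripping serum changes other lipids and possibly drug availability. Before blaming S1P, she should check that replacing it, bound to albumin at her ordinary medium's concentration, suppresses the enhancement.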